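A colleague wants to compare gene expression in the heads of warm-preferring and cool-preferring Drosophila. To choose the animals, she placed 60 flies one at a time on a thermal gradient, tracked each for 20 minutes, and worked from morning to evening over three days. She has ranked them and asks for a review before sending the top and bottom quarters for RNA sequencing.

Her expression differences could reflect time of day. Flies prefer warmer temperatures later in the light period, so her ranking partly sorts them by testing hour. She should repeat the selection with fresh flies, reading the temperature once where each sits after three undisturbed minutes. Single flies have settled by then, and longer tracking adds little. With one minute of handling, 30 fit into two hours, so two matching mid-afternoon sessions suffice. Because support for this timing is limited, she should first check it against 10- and 20-minute readings on her runway.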